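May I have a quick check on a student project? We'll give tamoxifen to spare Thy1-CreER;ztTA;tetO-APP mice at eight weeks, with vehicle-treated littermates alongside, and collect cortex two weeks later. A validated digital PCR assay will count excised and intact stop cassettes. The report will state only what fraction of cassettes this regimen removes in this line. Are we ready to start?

Cre leak would be most people's worry, but your vehicle group measures it.

The cross itself catches my eye, because a converter that excels with one set of partners can be silent with another. With neuronal CreER and tetO-APP, ztTA can give no detectable transgene, for unknown reasons, where ROSA-LNL-tTA gives two to three times endogenous APP. That undermines any experiment that assumes the protein is present.

Yours makes no such assumption. You are measuring the DNA event directly, in the line you want to describe. If excision fails, a low fraction is the correct answer. If something fails after excision, your count is still right.

Go ahead with these mice, and report the excised fraction for both groups.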